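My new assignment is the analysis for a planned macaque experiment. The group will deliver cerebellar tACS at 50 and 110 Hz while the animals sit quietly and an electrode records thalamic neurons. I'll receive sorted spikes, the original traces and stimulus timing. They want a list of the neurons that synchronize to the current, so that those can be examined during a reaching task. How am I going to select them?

I could discard well-locked neurons if I rely on the ordinary phase-locking value, since spikes at opposite phases cancel. Such firing occurs under cerebellar tACS in anesthetized rats; whether it does in monkeys is unknown, so I'll look for it.

At both frequencies, I'll take each neuron's N phases θ and compute |mean(exp(iθ))| and |mean(exp(2iθ))|. The second brings opposite clusters into line. Where that one wins, I'll examine the traces for artifact or missing spikes and fix any before rescoring. Neurons whose larger score tops 4.2/√N go on my list.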